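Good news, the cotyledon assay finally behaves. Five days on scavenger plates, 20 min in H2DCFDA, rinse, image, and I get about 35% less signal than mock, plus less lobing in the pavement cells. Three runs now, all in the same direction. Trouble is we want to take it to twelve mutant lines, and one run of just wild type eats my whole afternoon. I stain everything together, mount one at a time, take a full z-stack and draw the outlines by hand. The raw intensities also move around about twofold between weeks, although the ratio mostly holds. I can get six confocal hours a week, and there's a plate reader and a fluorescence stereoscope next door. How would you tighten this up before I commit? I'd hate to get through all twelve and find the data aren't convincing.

I'd move the dye measurement to the stereoscope and save the confocal for cell shape. Three consistent runs are encouraging, and twofold weekly shifts are normal for H2DCFDA. The main weakness is staining everything together, because signal keeps developing while samples wait.

Stagger small batches, each containing mock and treated seedlings, with fresh dye (typically 10 µM) and identical staining and rinse times in the dark. Focus under dim brightfield, then take one GFP image at fixed exposure, since excitation itself oxidises the dye. Subtract unstained background. First check that this reproduces your 35% drop and that added peroxide raises the signal. If it doesn't, use single confocal planes. The plate reader is less attractive because cotyledon size and position affect readings.

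For shape, stain separate seedlings with propidium iodide, take shallow stacks of the same cotyledon region and segment with PaCeQuant in Fiji. Compare area too, as smaller cells have fewer lobes.

Run three or four mutants plus wild type at a time, with about eight seedlings per treatment and three independent runs per line. Analyse log intensity with run as a block, testing the genotype by treatment interaction.

Before committing, check dye loading with fluorescein diacetate, since poorer uptake or esterase activity could mimic scavenging. If your scavenger is potassium iodide, also compare mock and treated wild type with dihydroethidium. Days of iodide can raise superoxide in petals, though the direction varies and cotyledons may differ. If it shifts, the reduced lobing may not reflect peroxide loss alone. H2DCFDA reports general oxidation, so confirm key lines with Amplex Red or a peroxide biosensor.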